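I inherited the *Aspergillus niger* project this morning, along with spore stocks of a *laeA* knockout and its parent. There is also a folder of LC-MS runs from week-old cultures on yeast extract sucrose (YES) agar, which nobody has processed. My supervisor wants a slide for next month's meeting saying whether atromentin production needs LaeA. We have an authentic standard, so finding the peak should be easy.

The usual approach would be to compare those YES peaks, but that productive medium bypasses the very requirement I am testing. Without LaeA, this fungus still makes atromentin, asperrubrol and JBIR86 on YES, whereas all three depend on it on Czapek yeast autolysate (CYA) agar. Matching peaks could therefore mislead me.

I will regrow both stocks on CYA for a week in darkness at 25 °C and extract them identically. If only the parent yields atromentin, that supports dependence on CYA, and my slide will name the medium.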